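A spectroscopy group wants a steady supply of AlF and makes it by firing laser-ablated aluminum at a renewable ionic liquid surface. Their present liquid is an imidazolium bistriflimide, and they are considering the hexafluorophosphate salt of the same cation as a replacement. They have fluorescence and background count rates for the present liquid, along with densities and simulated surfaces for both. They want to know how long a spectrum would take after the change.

Measure the new anion's AlF signal against the present liquid before planning any spectrum. The reason follows from how the counts arise.

Write the signal rate schematically as S = KFp. Here K combines aluminum flux and detection efficiency, F is the fluorine within reach, and p is the chance that an encounter produces AlF that escapes. At fixed settings K cancels, so the ratio to the reference is

r = (F/F₀)(p/p₀).

Scaling by simulated exposure estimates the first factor and silently sets the second to one. Yet the anion can change the yield more than tenfold. Triflate delivers a tenth or less of the bistriflimide signal from similarly exposed CF₃ groups, while tetrafluoroborate delivers a comparable signal with far less exposure. The evidence covers few anions and does not include hexafluorophosphate, so only a pilot can supply r.

With a well-characterized background rate B, a run of length t collects St signal counts with noise √((S + B)t). Equating signal-to-noise for the two liquids at the same background gives

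t/t₀ = (rS₀ + B)/[r²(S₀ + B)].

This reduces to 1/r for negligible background and 1/r² for dominant background. A tenfold shortfall therefore costs ten to a hundred times the averaging. The procedure follows.

1. Run the pilot at high fluence, allowing for a signal more than tenfold below the exposure prediction.

2. Alternate the liquids at identical fluence, so that K really cancels.

3. Integrate each background-subtracted signal over ablation–probe delay, cutting off before AlF rebounds from the walls. Their ratio is r.

4. Verify a surprisingly small r with liquid from another source, checked by proton and fluorine NMR, since contamination could also lower it.

5. Insert r into the time equation, using reference rates at that fluence, and decide whether the replacement is worthwhile.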